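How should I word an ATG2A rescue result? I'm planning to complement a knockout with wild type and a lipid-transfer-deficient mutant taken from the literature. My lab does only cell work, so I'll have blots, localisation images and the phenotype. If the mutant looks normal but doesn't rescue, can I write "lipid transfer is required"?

Published transfer-deficient ATG2A mutants should be expected to have in vitro tethering defects too, though this is bench experience and unconfirmed in cells. Blots and localisation don't measure tethering, so your data couldn't identify the missing activity. Ask a collaborator to compare purified mutant and wild type on liposomes, reading tethering at 405 nm alongside NBD dequenching. Normal tethering with lost transfer would support your claim. If tethering is impaired or goes untested, write: "Failed rescue is consistent with a requirement for lipid transfer, although impaired membrane tethering cannot be excluded."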